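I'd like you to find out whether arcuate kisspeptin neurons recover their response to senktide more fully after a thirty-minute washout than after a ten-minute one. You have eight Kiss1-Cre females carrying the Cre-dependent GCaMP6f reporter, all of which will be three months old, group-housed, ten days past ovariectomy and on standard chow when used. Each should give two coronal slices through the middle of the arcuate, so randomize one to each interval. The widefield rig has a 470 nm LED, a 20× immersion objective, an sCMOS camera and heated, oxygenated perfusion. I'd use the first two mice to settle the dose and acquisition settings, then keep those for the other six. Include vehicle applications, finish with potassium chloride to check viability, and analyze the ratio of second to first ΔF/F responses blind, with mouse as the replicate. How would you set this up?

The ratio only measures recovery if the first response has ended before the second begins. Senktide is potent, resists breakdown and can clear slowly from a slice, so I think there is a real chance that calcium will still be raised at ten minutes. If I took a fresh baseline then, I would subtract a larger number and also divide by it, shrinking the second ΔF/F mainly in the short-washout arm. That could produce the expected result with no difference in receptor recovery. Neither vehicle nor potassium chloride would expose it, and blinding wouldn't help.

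Could anything about the animals separate the two arms, or make the pilot a poor guide to the rest? Hormonal state might affect the signal, but all eight mice are the same age and ten days past ovariectomy, and each supplies a slice to both intervals. Whatever the surgery does is therefore shared, and settings that suit the first two mice should suit the other six.

I'll go ahead with the design. In the pilot, I'll choose a brief, submaximal senktide pulse whose response clears within ten minutes, with acquisition settings that keep its peak below saturation. I'll then fix those choices, randomize each remaining pair of slices, include vehicle and finish with potassium chloride. Each rise will be measured from the level just before application and divided by the original resting fluorescence. I'll compare the ratios blind, paired by mouse, and if calcium is still raised at ten minutes, I'll say that lingering activation may contribute to the difference.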